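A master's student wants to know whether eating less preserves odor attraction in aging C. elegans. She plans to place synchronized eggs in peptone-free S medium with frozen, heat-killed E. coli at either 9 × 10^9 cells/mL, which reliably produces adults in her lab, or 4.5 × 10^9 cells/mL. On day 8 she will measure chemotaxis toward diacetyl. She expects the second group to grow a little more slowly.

**1. Why might her groups differ in more than diet?**

In this kind of culture, halving a working ration of heat-killed food can put larvae into dauer arrest. She could end up comparing dauers with aging adults. Intuition from live bacteria misleads, because those can be diluted roughly 30- to 40-fold before dauers appear. Both figures reflect working experience rather than a recorded dose-response curve.

**2. What would justify restricting the larvae?**

She would need to see them mature on the lower ration of that food batch. The test uses three wells per ration, each with 25–50 synchronized eggs. Adults are counted on days 3–5, before their offspring mature, and suspected dauers are confirmed by survival in 1% SDS.

**3. Which design best answers her question?**

Her question concerns aging, so restriction can wait until dauer entry is no longer possible. She should raise every larva at 9 × 10^9 cells/mL, verify adulthood at around 72 hours, wash the animals, and move half to the lower ration, keeping the rest fully fed as controls.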